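Twelve mass units lighter: that is how a fatty chain can emerge from a reaction meant to add weight. Dimethyl disulfide and iodine usually add across a double bond, but an adjacent acetate mostly gets replaced instead, probably through a cation. A neighbouring group can redirect a dependable reaction.

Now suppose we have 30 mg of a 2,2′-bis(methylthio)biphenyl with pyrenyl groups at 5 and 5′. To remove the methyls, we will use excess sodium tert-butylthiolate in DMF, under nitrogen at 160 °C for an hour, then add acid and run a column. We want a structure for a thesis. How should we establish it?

Notice that we again have close neighbours under reactive conditions, so a second pathway may outrun the familiar one. Thiolate is our dependable reagent, and the facing sulfur is our acetate. If we ask only “dithiol or disulfide?”, we may overlook the real product.

You couldn't derive it from lipids, and its scope is uncertain, but such a biaryl can discard one sulfur and give mainly the dibenzothiophene. Call that the disulfide and you are 32 units too heavy.

So count sulfurs first, by accurate mass with soft ionization. Subtract 28.031 from the starting mass for the dithiol, 30.047 for the disulfide, and 62.019 for the dibenzothiophene. In CDCl₃, watch for a barely split signal near δ 8.6, the bay protons that give early notice of closure.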